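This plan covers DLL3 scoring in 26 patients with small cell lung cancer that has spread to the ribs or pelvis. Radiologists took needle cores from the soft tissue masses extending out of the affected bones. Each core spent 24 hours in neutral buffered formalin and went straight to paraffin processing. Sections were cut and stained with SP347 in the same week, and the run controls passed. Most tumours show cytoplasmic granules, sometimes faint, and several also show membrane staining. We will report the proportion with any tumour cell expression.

All adequate cores will be scored in the usual way. Samples from skeletal metastases prompt a processing check because a day or more in formic/hydrochloric acid can weaken real DLL3 staining and create membranous staining in negative cells. After such treatment, a membranous-only result must be held as indeterminate. These cores went directly from formalin to paraffin processing and never met a decalcifier, so that concern does not apply.

Two readers will estimate the percentages of tumour cells with weak, moderate and strong staining, noting cytoplasmic and membranous localisation. Each will calculate the H-score as percent weak plus twice percent moderate plus three times percent strong. Disagreements will be settled at a shared microscope.

Faint granular staining will count as expression. So will mixed cytoplasmic and membranous staining, which is a recognised appearance in routinely processed tumours. We will divide the number of positive patients by the number with evaluable tumour and give a 95% confidence interval. No case needs to be withheld or resampled on account of its processing.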